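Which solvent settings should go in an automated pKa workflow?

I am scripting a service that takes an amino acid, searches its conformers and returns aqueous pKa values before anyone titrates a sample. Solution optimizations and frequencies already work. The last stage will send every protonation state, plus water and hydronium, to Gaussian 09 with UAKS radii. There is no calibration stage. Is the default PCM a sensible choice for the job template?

The default, IEF-PCM, can run about two units high here, and nothing in your workflow absorbs that bias. PCM variants differ in handling density that escapes the cavity. Explicitly compensated D-PCM usually does better, while uncompensated D-PCM loses the advantage.

Template every species with `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` and append `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. Make your script reject outputs that show no compensation. Bigger bases usually hurt. Return ΔG/1.364 − 1.74, where ΔG is the free energy of donating the proton to water in kcal/mol (298 K, 1 M). Beyond amino acids this ranking is unestablished, so test known analogues.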